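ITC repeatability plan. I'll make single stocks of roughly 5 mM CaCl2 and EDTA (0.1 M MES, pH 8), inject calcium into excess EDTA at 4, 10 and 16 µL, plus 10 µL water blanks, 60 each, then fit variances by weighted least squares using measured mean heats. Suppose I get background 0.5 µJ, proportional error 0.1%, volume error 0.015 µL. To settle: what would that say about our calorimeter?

Your stocks are only roughly 5 mM, so I first considered whether concentration error could masquerade as instrument noise. With single stocks, it shifts every heat by the same factor without adding scatter, and using measured mean heats absorbs that shift. Even a 10% error would leave the parameters essentially unchanged, provided EDTA stays in excess.

The other question is whether the three terms can be separated. At roughly 25 kJ/mol, your injections give about 500, 1,250 and 2,000 µJ. A 0.015 µL volume error contributes about 1.9 µJ at every size, so it would look like background in the calcium runs alone. Your water blanks resolve this, because their heat barely depends on delivered volume. The proportional term grows from about 0.5 to 2 µJ, nearly doubling the total variance. That is detectable with 60 injections, which determine each variance to about 18%, though the coefficient will be approximate.

I would take the results at face value: your calorimeter has a noise floor near 0.5 µJ, delivery repeatable to about 15 nL and proportional noise near 0.1%. That implies repeatability of roughly 0.4% at 4 µL and 0.14% at 16 µL, with delivery dominating until the largest injections. Absolute accuracy would need a separate calibration.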